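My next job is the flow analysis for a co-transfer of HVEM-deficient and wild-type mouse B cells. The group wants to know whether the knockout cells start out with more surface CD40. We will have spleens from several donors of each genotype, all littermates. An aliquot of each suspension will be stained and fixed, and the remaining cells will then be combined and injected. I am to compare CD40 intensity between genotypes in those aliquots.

Can I use the wild-type cells as a straightforward baseline? That becomes risky once they have been responding in the same animal as a stronger competitor. Next to HVEM-deficient cells they can divide less, sometimes accounting for most of the division gap, and they can end up with an affinity-improving mutation more frequently. For those readouts I would want parallel hosts given two wild-type populations, so that I could compare each population with its own counterpart.

My aliquots, though, come out of the individual spleen suspensions before anything is combined. The wild-type cells I stain will never have met the knockouts, so competition between them cannot have altered either sample. Extra recipients would tell me nothing about these tubes. An ordinary staining comparison is what the job needs.

First, I'll process both genotypes side by side, keeping each donor separate and using equal cell numbers, one antibody mix, and the same staining and fixation times.

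Second, I'll include a fixable viability dye, compensation controls and a control lacking only the CD40 antibody. All tubes from an experiment will be acquired with the same cytometer settings.

Third, I'll apply the same gates for live, single B cells to every sample and record the median CD40 fluorescence. Each donor contributes one value, however many events I collect.

Fourth, I'll plot those values and estimate the knockout minus wild-type difference with a confidence interval. If the work spans several days, experiment goes into the analysis as a block.

I'll go ahead with the direct comparison and report it as the difference in starting CD40 staining between the genotypes, with no additional transfer group.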